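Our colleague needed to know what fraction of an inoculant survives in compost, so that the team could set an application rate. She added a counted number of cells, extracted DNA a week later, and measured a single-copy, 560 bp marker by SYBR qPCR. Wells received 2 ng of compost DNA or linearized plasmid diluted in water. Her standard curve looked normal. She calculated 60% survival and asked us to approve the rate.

The rate should wait, because survival could be overstated severalfold. With a product this long, DNA-poor plasmid wells can amplify less efficiently than compost wells while still giving a normal standard curve. She should rerun with 0.05 ng/µL non-target DNA, such as salmon sperm DNA, throughout the master mix. Not all mixes respond, so she should fit each well's baseline-corrected log10 fluorescence over four to six exponential cycles and calculate efficiency as 100 × (10^slope − 1). Once standards and compost agree, she can recalculate survival and the rate.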